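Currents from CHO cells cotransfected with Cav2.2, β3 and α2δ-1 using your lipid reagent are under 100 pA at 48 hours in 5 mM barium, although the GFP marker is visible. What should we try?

The likeliest problem is low surface expression of Cav2.2, since a small GFP plasmid expresses much more readily than three channel subunits together. I'd try these in order:

- Reduce GFP to about a tenth of the DNA. Start with 2 µg total per 35 mm dish, the subunits at 1:1:1, and cells 70 to 80% confluent. Compare 2 and 3 µL reagent per µg DNA.
- Allow more time. After 24 hours at 37 °C, move the cells to 28 to 30 °C for another 48 hours, which often improves surface expression. Replate gently, avoiding prolonged trypsin.
- Verify the plasmids by digest or sequencing. Large calcium channel clones can rearrange, so regrow suspect ones in a stable strain at 30 °C.

For a quick check today, hold at −100 mV to relieve inactivation and step from −20 to +50 mV in 20 mM barium. If currents start larger and fade after break-in, suspect rundown and use a cesium internal with 4 mM fresh MgATP and 10 mM EGTA.

If they remain small, test the same DNA in tsA201 cells, which usually express these channels better. Good currents there point to the CHO conditions, while poor currents implicate the plasmids.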